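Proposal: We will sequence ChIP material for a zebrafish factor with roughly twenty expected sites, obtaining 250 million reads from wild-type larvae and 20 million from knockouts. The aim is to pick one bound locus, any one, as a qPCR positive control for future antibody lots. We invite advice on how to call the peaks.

Review: A sample this much larger than its control gives me pause, since evening out totals by calculation can behave differently from sampling evenly. For a factor with few sites, MACS2 can report about half as many peaks from a very deep library as from random subsets near the control's depth, for unknown reasons. Anyone compiling a catalogue would need those subsets, plus relaxed calls filtered for reproducibility.

That may well happen here, but the harm lies in omissions, and you need only one locus. Ten real sites would serve you as well as twenty.

Call the full library against the knockout with MACS2 at the default q-value of 0.05. Choose a strong peak in unique sequence, design primers across its summit, and validate them as usual on wild-type and knockout ChIP material.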